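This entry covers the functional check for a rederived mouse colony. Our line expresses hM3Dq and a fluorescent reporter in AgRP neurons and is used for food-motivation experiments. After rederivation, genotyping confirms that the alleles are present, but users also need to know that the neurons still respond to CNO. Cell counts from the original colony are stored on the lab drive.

Most people would stain for c-fos, and that is correct here.

1. Note the receptor. Gs-DREADDs need phosphorylated CREB as their endpoint because they can work in AgRP neurons without detectable c-fos. Our hM3Dq couples to Gq, which induces it.
2. Size groups from the original colony's c-fos counts, since the receptor and cells match.
3. Give fed mice CNO or saline, because fasting raises the baseline. Include CNO-treated reporter-only mice to reveal off-target effects.
4. Perfuse after two hours, allowing protein to accumulate.
5. Compare per-mouse percentages of c-fos-positive reporter cells, because animals are the independent replicates.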